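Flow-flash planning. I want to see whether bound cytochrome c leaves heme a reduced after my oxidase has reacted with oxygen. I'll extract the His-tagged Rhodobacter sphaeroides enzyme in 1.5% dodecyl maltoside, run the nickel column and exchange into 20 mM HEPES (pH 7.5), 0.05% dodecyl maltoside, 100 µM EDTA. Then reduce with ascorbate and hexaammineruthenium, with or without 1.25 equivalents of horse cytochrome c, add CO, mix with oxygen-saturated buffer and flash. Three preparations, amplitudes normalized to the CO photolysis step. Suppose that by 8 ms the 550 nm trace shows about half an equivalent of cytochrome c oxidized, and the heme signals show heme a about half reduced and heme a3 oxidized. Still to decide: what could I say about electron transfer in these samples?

I could say that bound cytochrome c delivers about half an electron per oxidase within 8 ms, and that this resides mainly on heme a, with no appreciable net reduction of heme a3.

The fully reduced enzyme spends its own four electrons reducing oxygen, so the sample without cytochrome c provides the oxidized reference. Ascorbate and hexaammineruthenium are common to both samples. The half equivalent lost from cytochrome c matches the half equivalent on heme a, presumably arriving through CuA. Within measurement error, that leaves little for other sites, including CuB, which these traces do not report directly.

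Could detergent or lipid loss have shifted the potentials and hidden onward transfer? A shift could change where the electron settles, but reduced heme a3 would still be visible, and the electron balance already closes. Dodecyl maltoside is also mild, keeps this enzyme active and is identical in both samples. My statement concerns the solubilized enzyme, so it stands: in these samples, cytochrome c leaves heme a about half reduced.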